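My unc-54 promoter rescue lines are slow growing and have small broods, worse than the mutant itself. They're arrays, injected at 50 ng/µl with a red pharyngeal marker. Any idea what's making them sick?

Most likely the arrays carry too much of your construct. The unc-54 promoter is very strong, and 50 ng/µl can give enough expression to make worms sicker than the mutant. I'd reinject at 1, 5 and 10 ng/µl, bring the total to 100 ng/µl with empty vector or DNA ladder, and keep at least three lines per dose.

There are three causes worth separating:

1. Your protein is toxic when overexpressed in muscle. The unc-54 promoter is also active in the egg-laying muscles, so look for retained eggs or bagging, which would cut broods. Lowering the dose is the fix.
2. The marker is harming the pharynx. If it uses the myo-2 promoter, keep it at about 1 to 2.5 ng/µl, since higher doses can impair feeding. Pale, thin worms with slow pumping or misshapen pharynxes point this way.
3. The many promoter copies are themselves a burden, possibly by soaking up muscle transcription factors. This also improves with dilution, and would show up with the promoter driving GFP alone.

First, compare red and nonred siblings from the same mothers. Single about ten L4s of each, transfer them daily, and count all progeny, since only some inherit the array. If the nonred animals resemble the original mutant, the array is responsible. If they're equally sick, suspect the background and reinject into a freshly thawed or outcrossed mutant.

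Alongside the dilution series, inject the marker with filler alone, and the marker with the unc-54 promoter driving GFP, both at your original concentrations. Sick marker-only lines implicate the marker, sickness only with the GFP construct implicates promoter load, and two healthy controls leave your protein.

When picking new lines, keep the dim ones, as the brightest often carry the heaviest dose. If even low doses cause trouble, make a single-copy insertion by MosSCI or CRISPR, or use a weaker muscle promoter. I wouldn't judge whether muscle expression rescues from the current lines, because toxicity could hide it.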